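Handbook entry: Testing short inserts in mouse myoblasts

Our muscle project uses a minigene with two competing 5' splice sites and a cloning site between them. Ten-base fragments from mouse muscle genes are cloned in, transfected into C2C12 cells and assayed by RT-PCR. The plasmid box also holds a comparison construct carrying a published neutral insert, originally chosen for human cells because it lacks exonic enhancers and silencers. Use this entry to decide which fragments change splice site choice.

The comparison insert was cleared only of exonic motifs, yet it lies in the intron whenever the distal site is used. It could suppress the intron-proximal site and hide fragments that do likewise.

1. Screen all controls, junctions included, against exonic enhancers, exonic silencers and complete families of conserved intronic motifs. Hundreds of these short motifs exist, so accidental matches are common.
2. Transfect six to nine unrelated ten-base controls in triplicate. This matters most, because some sequences shift splicing without a recognized motif.
3. Calculate distal / (distal + proximal) for each. Bias in human cells may not carry over to myoblasts, so measure it here.
4. Reclassify controls that both match a motif and shift as predicted, and record this. Keep unexplained outliers visible, since they show how uncertain the baseline is.
5. Test fragments against the remaining controls' mean (t test, p < 0.01). Judge effects against the spread among controls, because replicates show only precision.
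6. Repeat against the most suppressive remaining control to identify the robust calls.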